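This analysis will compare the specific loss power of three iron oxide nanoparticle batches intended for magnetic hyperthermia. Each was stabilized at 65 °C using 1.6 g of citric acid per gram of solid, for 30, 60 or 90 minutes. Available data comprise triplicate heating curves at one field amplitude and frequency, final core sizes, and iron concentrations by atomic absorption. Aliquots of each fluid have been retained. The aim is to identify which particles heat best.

Power is conventionally normalized to total iron, but this includes etching products that barely heat and may hold about half the iron after warm citric acid treatment. We will therefore normalize to magnetic oxide mass, determined separately for each batch.

Frozen aliquots will be measured to 5 T. After diamagnetic correction, the high-field line's zero-field intercept will be divided by a specific magnetization appropriate to the final core size. This mass, scaled to the heated volume, will be the denominator. Atomic absorption will serve as a cross-check, with the magnetic fraction reported as 0.70 × magnetic oxide concentration/total iron concentration.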